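Prion bands normally drop by about 6–8 kDa after protease digestion. I read that protein dried on steel can survive digestion without that drop, possibly because attachment hides the cleavage sites. Anyone requiring the shift would overlook real contamination.

My takeaway is that a hallmark of the standard specimen needn't belong to every true one.

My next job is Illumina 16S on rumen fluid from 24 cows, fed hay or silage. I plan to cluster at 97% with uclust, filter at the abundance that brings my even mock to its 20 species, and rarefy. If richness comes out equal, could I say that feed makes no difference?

I'd be turning my standard's hallmark into a requirement, and whatever lacks it would silently vanish. High abundance is my band shift, and rare rumen taxa are the protein on steel. Equal counts might mean only that both feeds support similar numbers of common bacteria.

So I won't push the cutoff up to fix the mock. I'll remove OTUs with one or two reads, start at 0.005% of all reads, and review the rumen samples blind at surrounding values before testing whether the result holds across them. If the mock is still several-fold too rich, I'll look for missed chimeras and contamination, and swap uclust, which can leave hundreds of false OTUs, for UPARSE, mothur or a denoiser.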